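**Study guide: uneven recovery**

To compare biofilms, microbiologists stain them with crystal violet and measure the dye that ethanol releases. Some treated films retain extra dye, so the liquid can look the same as the control's even though the film took up more stain.

To detect mitochondrial damage, fly researchers often spin out mitochondria before blotting. In parkin mutants this hides most of the damage mark, probably because swollen, broken organelles enter discarded fractions. Both procedures measure a portion that is short of the most informative material.

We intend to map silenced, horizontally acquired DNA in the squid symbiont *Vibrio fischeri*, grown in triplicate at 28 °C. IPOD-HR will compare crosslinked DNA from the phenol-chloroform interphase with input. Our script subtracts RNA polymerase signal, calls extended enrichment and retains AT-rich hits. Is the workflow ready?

| Portion measured | What can escape | False conclusion |
|---|---|---|
| Ethanol extract | Tightly held dye | Staining is unchanged |
| Mitochondrial pellet | Damaged organelles | Damage is slight |
| Interphase | Silencer-bound DNA | Few islands are silenced |

Unlike the other two methods, IPOD-HR already measures its starting material, so losses remain visible as negative scores.

In *V. cholerae*, AT-rich acquired regions overlapping H-NS binding are often negative, probably because their complexes partition elsewhere. Its positive domains lean toward higher GC and metabolic genes. For *V. fischeri* this is only a suspicion, so revise the workflow to test it:

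- Inspect the sign at any known silenced islands.
- Call domains on both the original and the inverted scores, with separate thresholds.
- Require negative domains to be reproducible, weakly transcribed and depleted before polymerase subtraction.
- Before filtering on composition, compare each class with the remaining genome for AT content, mobile elements and known binding, using permutations that preserve domain lengths.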